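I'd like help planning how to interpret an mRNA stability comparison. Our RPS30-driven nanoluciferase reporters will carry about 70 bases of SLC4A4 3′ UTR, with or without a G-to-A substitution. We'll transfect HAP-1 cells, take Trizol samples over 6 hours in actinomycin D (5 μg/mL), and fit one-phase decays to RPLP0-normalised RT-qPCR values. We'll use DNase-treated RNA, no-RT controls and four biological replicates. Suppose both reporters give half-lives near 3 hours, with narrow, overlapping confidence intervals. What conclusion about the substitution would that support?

Let's walk through what touches these RNAs, starting with actinomycin D. Besides stopping transcription, it stresses cells, redistributes RNA-binding proteins and can deplete short-lived decay factors. Both reporters get that treatment, and we have no difference for it to have created. To hide one, it would have to disable a pathway acting on just one allele. That is possible, but a 3-hour half-life shows that turnover continues, and nothing here points to selective masking.

Next we have the transfection, which leaves plasmid carrying the same sequence as our amplicon. That could put a floor under both curves, but DNase and clean no-RT controls deal with it. Trizol and reverse transcription should treat transcripts differing by one base alike, provided our primers avoid that base. Any constant recovery difference also cancels when we normalise to time zero.

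Then we have RPLP0, which is itself no longer being made. If its half-life were roughly 20 hours, our apparent 3 hours would really be about 2.6. The same decay rate is subtracted from both reporters, however, so their difference is preserved. Six hours covers two apparent half-lives, taking us down to about a quarter of the starting signal, which is enough to see a substantial change.

So we can conclude that the substitution has no appreciable effect on this reporter's mRNA stability in HAP-1 cells under these conditions. We should report the ratio of half-lives with its confidence interval, since that says how large an effect we have excluded better than overlap does. The result argues against the base creating or destroying a stability element that works autonomously here. It leaves open effects on translation, or effects needing the full UTR or factors from another tissue. Comparing luciferase activity per reporter mRNA would be a sensible next step.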